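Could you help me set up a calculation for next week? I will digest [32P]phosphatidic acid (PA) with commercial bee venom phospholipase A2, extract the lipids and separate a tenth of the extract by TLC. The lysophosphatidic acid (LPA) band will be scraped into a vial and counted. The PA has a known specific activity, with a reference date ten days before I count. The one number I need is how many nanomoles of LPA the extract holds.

Counts from 32P report only molecules that still carry the phosphate, and each LPA keeps the single phosphate of its parent PA. The two lipids therefore have the same molar specific activity.

That selectivity causes trouble when people take vanished PA as LPA made, or a lone radioactive spot as proof of purity. Bee venom digests of a fluorescent, ether-linked PA can contain material that migrates as monoglyceride, which a phosphate label would not reveal. You, however, are counting the LPA band itself and want only its amount. Monoglyceride would add nothing to those counts, so your usual calculation holds.

1. Record the volume of the extract and spot exactly one tenth, with PA and LPA standards in neighbouring lanes.

2. Develop the plate in your normal phospholipid solvent. Locate the radioactive bands by autoradiography and match them to the standards.

3. Scrape the whole LPA band into a vial. Scrape an equal area from an unused lane for the background, add scintillant to both and count them.

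4. Subtract the background and divide by the counting efficiency to convert counts per minute to disintegrations per minute (dpm).

5. Correct the PA's specific activity to the day of counting by multiplying it by 0.5^(t/14.3), where t is the number of days since the reference date. For ten days, the factor is 0.616.

6. Divide the band's dpm by the corrected specific activity, expressed in dpm per nanomole. This gives the nanomoles of LPA that you spotted.

7. Multiply by ten and report the result as the LPA recovered in the original extract.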